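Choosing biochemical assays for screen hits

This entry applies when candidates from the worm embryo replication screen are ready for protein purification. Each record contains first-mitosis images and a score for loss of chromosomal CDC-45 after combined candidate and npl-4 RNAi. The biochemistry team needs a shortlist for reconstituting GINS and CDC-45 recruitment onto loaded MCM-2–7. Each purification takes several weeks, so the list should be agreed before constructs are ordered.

1. Treat every hit as unclassified. Depleting an activator can also erase mitotic CMG, and that protein could appear useless in a recruitment assay after weeks of purification.
2. Repeat each knockdown in the GINS and histone reporter strain, omitting npl-4 RNAi. Run untreated, dnsn-1 RNAi and mcm-10 deletion embryos to define normal initiation, failed assembly and slow activation.
3. Capture the female pronucleus from the close of meiosis II through decondensation. This timing matters most, because either defect extends condensation and exposes bound GINS against the soluble pool.
4. Shortlist hits that delay decondensation with no GINS enrichment on chromosomes. Verify licensing and nuclear GINS first, since losing either would mimic a recruitment defect.
5. Assign hits with a delay and persistent GINS to DNA unwinding assays, once chromosomal CDC-45 is confirmed. Their helicases appear to assemble, so recruitment is the wrong endpoint.
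6. Hold hits with no delay, because residual protein or redundancy can hide a role. Keep unwinding assays open for shortlisted proteins too, since failed assembly conceals any later function.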